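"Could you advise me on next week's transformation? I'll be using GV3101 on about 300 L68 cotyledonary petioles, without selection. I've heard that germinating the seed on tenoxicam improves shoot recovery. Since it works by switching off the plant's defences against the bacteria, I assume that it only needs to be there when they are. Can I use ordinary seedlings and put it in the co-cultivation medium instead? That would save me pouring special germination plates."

Pour the germination plates. In your system, 50 µM tenoxicam gives about 40% more shoots when the seedlings grow on it, but no gain when supplied during co-cultivation or shoot induction.

Dampened defences are only one possible explanation, and even that may require exposure before the bacteria arrive. The compound or its solvent might instead produce seedlings whose explants simply regenerate better. Here is what I would do.

1. Germinate seed for 4–5 days on either 50 µM tenoxicam or solvent alone, and use no tenoxicam afterwards.
2. Divide each set of petioles between inoculation and mock inoculation, keeping co-cultivation identical.
3. Use 4 mg/L 6-BA and 0.5 mg/L NAA through co-cultivation and shoot induction, as this suits inoculated L68.
4. After 25–30 days of induction, tally total and transgenic shoots for each explant.

A benefit seen only with bacteria would support protection from infection, while a similar benefit in the mocks would indicate a general regeneration effect. Expect partial recovery, and make the pretreatment routine if it beats solvent for independent transgenic shoots.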